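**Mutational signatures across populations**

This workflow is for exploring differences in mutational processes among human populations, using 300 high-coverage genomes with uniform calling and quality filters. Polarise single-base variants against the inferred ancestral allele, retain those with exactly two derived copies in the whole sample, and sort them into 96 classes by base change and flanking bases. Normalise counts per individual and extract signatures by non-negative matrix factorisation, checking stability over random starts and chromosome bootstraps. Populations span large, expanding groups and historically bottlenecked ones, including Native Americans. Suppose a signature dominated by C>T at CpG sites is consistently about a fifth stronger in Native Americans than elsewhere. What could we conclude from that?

Let's start with what a doubleton is. We treat it as one mutation inherited twice, but it can also be two independent mutations at one site. Methylated CpGs mutate roughly ten or more times faster than other sites, so these coincidences concentrate in exactly the class we've found.

Is that big enough? Suppose, roughly, that 2–3% of methylated CpGs carry a singleton in our 600 chromosomes. Coincident pairs then occur at a few sites per ten thousand, against perhaps fifty true doubletons. That puts recurrence at around 5–10% of CpG doubletons, while further hits push other variants out of the class. An individual's share depends on their ratio of singletons to true doubletons, which varies greatly with growth, bottlenecks and how many close populations we sampled. A bottleneck alone could lower that share and subsequent growth raise it, so we need to model even the direction.

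We also have relative weights. A fifth more of a factorisation component may mean a much smaller change in the raw CpG fraction, well within reach of this effect. Random starts and chromosome bootstraps would reproduce the bias faithfully, because it is genome-wide.

So we can conclude that the doubleton spectrum differs, but not that Native Americans have a higher CpG mutation rate. Demography combined with recurrence is a serious explanation, and I would favour it over a changed mutational process. We should compare raw CpG fractions across singletons and higher counts, check whether doubleton carriers share a surrounding haplotype, and simulate realistic histories with identical mutation rates and recurrence allowed. Only an excess surviving those checks, ideally confirmed in de novo mutations from trios, would support a real rate difference.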